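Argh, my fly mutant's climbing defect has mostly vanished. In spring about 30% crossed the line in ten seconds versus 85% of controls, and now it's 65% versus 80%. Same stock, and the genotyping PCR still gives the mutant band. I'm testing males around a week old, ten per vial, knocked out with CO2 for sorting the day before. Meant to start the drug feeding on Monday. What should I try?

My best bet is that the stock has changed since spring, either by accumulating suppressors or by picking up wild-type alleles. Your controls have barely moved, which makes a general assay problem less likely. I'd hold off on the full drug experiment, because a 15-point gap leaves little room to see rescue.

- Check the genotype first, since it's quickest. A mutant band doesn't prove homozygosity, particularly from pooled flies. Test 10 to 20 single males for both mutant and wild-type alleles, and check the balancer markers if there are any. If wild-type alleles turn up, rebuild from genotyped single pairs.
- If they're all mutant, suspect modifiers, which are readily selected in unhealthy homozygous stocks. Get a separately maintained copy, or backcross to your control background for five or six generations and keep the allele over a balancer. For a recessive allele, crossing to a deficiency or an independent allele is a faster test, as a returning defect points to recessive suppressors.
- Age and rearing conditions could also be softening the phenotype. Compare the food, temperature and crowding with spring, and collect flies within a 24 to 48 hour window. If the defect is progressive, even a few days matter.
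- CO2 can impair climbing, and mutants may be more sensitive, so heavier gassing in spring could have exaggerated the defect. Keep exposure brief and allow at least 48 hours of recovery.

This week, run the single-fly PCRs and climb whatever ages you have, with about ten vials per genotype, scored blind at the same time of day. Film the runs so that you can also score at five seconds or use a higher line, since a harder test often reopens the gap.

If the genotype is clean and older flies or the harder test give a solid difference, Monday can become a pilot with vehicle controls for both genotypes. Either way, collect virgins now so the crosses are under way.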